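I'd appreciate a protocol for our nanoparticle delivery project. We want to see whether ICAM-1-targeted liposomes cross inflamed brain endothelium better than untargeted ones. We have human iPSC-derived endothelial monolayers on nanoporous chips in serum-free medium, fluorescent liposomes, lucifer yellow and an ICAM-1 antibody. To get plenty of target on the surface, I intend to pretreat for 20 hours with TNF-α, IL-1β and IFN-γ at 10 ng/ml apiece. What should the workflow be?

Set the cytokine dose before using any liposomes, and expect it to be about a thousandfold lower than planned. Serum-free EECM-BMEC-like brain endothelium activates at around 10 pg/ml of each cytokine. Most barriers give way near 25 pg/ml, and cells disappear at 50 to 100 pg/ml. Both of your formulations could cross denuded areas, concealing any benefit of targeting.

1. Treat replicate chips with 0, 1, 10, 25, 50 and 100 pg/ml per cytokine for 20 hours in your usual medium. Always dose the same side, since the side can affect the response.
2. Survey each living monolayer from edge to edge by phase contrast. Write down whether gaps are narrower or wider than one cell. Do this first, because holes discovered after staining are easily dismissed as handling damage.
3. Run lucifer yellow for one hour, since a complete-looking layer can still leak. Compute Ps = Ct·V/(Ci·t·A), where Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area.
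4. Measure coated, cell-free chips to obtain Pm, then solve 1/Pe = 1/Ps − 1/Pm for the endothelial permeability.
5. Grade each chip in units of 10⁻³ cm/min as tight up to 0.6, leaky from 0.6 to 1.5, or disrupted above that. Check that untreated chips fall near 0.4. Include chips too damaged to measure in your report, or the dose will look gentler than it is.
6. Stain ICAM-1, divide its signal by that of same-day controls, and count nuclei.
7. Compare liposomes at a dose that increases ICAM-1 with full coverage and little leak. Try 10 pg/ml first, expecting ICAM-1 to rise by roughly half. Pushing for more target will probably cost you the barrier.

These dose ranges come from a single line and platform. Trust your own titration, and repeat it if you change lines, add serum, use one cytokine or introduce flow.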